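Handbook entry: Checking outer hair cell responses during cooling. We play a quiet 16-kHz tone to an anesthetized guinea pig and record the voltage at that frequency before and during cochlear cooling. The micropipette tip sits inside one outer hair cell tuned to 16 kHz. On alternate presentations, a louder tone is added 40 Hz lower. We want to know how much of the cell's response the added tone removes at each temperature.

This voltage arises mainly from one cell's transducer current. A round-window electrode would sum many cells whose differing phases largely cancel near the traveling-wave peak, so a nearby second tone would remove little. Inside one cell that summation is absent, so proceed as usual.

1. Keep the 40-Hz spacing, because both tones then drive this cell effectively.
2. Subtract the two-tone response from the single-tone response at 16 kHz, using complex amplitudes because phase can also shift.
3. Compare the differences across temperatures directly, since each is already local.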